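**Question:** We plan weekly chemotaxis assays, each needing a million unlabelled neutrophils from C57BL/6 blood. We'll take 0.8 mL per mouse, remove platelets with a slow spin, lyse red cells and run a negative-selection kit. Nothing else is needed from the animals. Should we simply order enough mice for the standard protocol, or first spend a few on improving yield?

**Best answer:** Your kit makes a fraction that you throw away unseen. Whenever some wanted cells behave differently from the rest, such a fraction can hold many of them. People digesting early monkey placenta, for instance, may stop after a few rounds to avoid connective tissue, and bin most of their best epithelial cells with the remains.

Your unusual cells are the many mouse neutrophils that carry bound platelets. Slow spins remove only free platelets, and the aggregates lower recovery, probably by leaving with the beads. You would be buying mice to replace cells you had already collected.

So run the pilot, and test depleting the donors' platelets. With ethics approval, give about 2 µg/g anti-GPIbα intravenously, several hours to a day before bleeding, alongside isotype controls. Confirm a platelet fall above 90% using CD41, and count neutrophils before and after selection. Yield may rise two- to threefold, with no reported effect on later assays, though evidence is thin. Adopt it if recovery improves while CD62L, CD11b and chemotaxis stay unchanged.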